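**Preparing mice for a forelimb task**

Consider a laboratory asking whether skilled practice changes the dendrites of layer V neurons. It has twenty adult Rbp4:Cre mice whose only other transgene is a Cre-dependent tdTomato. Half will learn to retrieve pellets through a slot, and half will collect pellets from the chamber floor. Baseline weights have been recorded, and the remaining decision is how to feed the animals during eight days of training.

Use conventional mild food restriction, with a measured daily ration that keeps each mouse at or above 90% of its starting weight. Begin a few days before shaping, introduce the reward pellets in the home cage, and give the ration after each session. Record weight and body condition daily under the approved animal protocol. Restrict the floor-fed group equally, so that diet cannot explain a difference in dendrites, and score reaching as retrievals divided by attempts.

This schedule becomes hazardous when Rbp4:Cre switches on a growth signal such as constitutively active MEK1. The driver also recombines in liver, and those mutants develop enlarged livers and can sicken or die on a modest ration. They should be fed freely apart from a 2-4 hour fast before a 5-minute session.

In the present colony, Cre switches on only tdTomato. Liver cells may fluoresce, but an inert reporter does not drive their growth. There is therefore no reason to weigh livers or shorten sessions, and training can proceed normally.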